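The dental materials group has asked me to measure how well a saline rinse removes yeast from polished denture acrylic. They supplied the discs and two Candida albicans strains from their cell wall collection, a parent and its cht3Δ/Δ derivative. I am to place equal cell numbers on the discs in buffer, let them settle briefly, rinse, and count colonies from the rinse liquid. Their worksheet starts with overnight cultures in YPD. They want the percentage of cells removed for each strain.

The acrylic is new to me, but the measurement is still a colony count, and the first line of the worksheet would undermine it. Cells lacking Cht3 stay connected in YPD broth, at 30°C as well as 37°C, even after the culture saturates. If I matched colony-forming units and the mutant had four times as many cells per particle, I would load four times as many cells. Clusters may also settle and rinse off differently, so a correction factor would not rescue the comparison. Sonication might not split them.

I need to grow separate cells from the outset, which nutrient-poor Winge agar should allow.

1. I will make the agar from 3 g yeast extract, 2 g glucose and 20 g agar per liter.
2. Both strains will grow on it for 24 hours at 30°C, then for 14 hours at 30°C after restreaking on fresh plates.
3. I will take the cells straight off the agar, wash them, and suspend them in PBS. I will not pass them through broth, even liquid Winge, given its use for inducing filaments.
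4. For a few hundred particles of each strain, I will divide total cell bodies by total particles. I am looking for matching values and mostly lone or budding cells. Some mutant grown in YPD broth will be my positive control for clusters.
5. Once that holds, I will count, equalize the suspensions, load the discs, and plate both the input and the rinse. Percentage removal is 100 times the total colony-forming units rinsed off, divided by those applied.

There is little evidence behind this preparation, and it says nothing about acrylic, so I will inspect the rinse liquid too. If I find clusters, I will count cell bodies microscopically. Wall properties can change with growth conditions, so my report will specify the medium and growth phase.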